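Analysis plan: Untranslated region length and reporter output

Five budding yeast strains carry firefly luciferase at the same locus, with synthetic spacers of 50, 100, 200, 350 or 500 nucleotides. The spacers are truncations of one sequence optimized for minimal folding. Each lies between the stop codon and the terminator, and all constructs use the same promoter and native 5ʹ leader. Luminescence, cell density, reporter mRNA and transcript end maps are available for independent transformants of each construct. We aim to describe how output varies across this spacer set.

These data arise from nested pieces of a sequence selected to avoid base pairing. When such pieces serve as 5ʹ leaders, they can carry increasing numbers of cytosine-rich motifs reported to repress initiation, and truncation can change the sequence at the cap. The apparent cost of leader length is then inflated, and the remedy is to exclude the motifs and fix the cap-proximal region.

Here the spacers lie after the stop codon. Ribosomes load onto and scan the same leader in every strain, so neither its motif count nor its cap end varies. We will use the existing constructs and carry out the standard analysis.

1. We will check the end maps to confirm that transcripts begin at the expected position and include the spacer. Measured 3ʹ UTR lengths will be used in plots.
2. We will subtract the luminescence of a strain without the reporter, confirm that readings are within the linear range, and divide by cell density.
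3. We will normalize reporter mRNA to stable reference transcripts, then calculate protein per mRNA for each culture.
4. We will average technical replicates and treat independent transformants as the units of replication.
5. We will plot protein, mRNA and protein per mRNA separately, because a longer 3ʹ UTR can change transcript stability.
6. We will regress the base-two logarithm of each outcome on length, with assay day as a blocking factor. For slope b, the fitted ratio over 450 added nucleotides is 2 raised to the power 450b. If residuals show curvature, we will report construct means instead of one slope.
7. We will give each construct's output relative to the 50-nucleotide spacer, with a 95% confidence interval.

Conclusions will apply to this spacer set and growth condition. The rough twofold expectation for lengthening a yeast leader does not apply to these constructs, and we will draw no inference about scanning distance, which is constant.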